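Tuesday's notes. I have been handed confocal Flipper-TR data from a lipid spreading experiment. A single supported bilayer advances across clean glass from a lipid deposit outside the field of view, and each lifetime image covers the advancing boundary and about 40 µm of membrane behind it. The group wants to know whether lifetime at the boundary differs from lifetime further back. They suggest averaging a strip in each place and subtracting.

Unadhered membrane reads about 0.25 ns above membrane stuck to glass, which probably explains the high rim where a cell's outline brings both into focus. With cells or adhered vesicles, I would have to skip that rim or cancel it against another edge. This sample, though, is one flat bilayer with no free upper membrane to mix in. The suggested subtraction is fine. I will use fixed strip widths, calculate boundary minus interior, and summarize across preparations. I will report lifetime, since its relation to tension can reverse in model membranes.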